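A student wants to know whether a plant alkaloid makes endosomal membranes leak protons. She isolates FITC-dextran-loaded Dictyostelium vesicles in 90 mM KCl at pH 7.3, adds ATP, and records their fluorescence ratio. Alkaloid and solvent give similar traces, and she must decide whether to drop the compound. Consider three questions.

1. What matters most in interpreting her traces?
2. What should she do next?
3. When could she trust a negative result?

1. The 90 mM KCl stands out. Monovalent ions exceeding about 25 mM can aggregate and neutralize these vesicles, sometimes beyond rescue by ATP. There may have been no gradient left to release.

2. She should isolate fresh vesicles quickly, using cold, low-salt HEPES/Tris at pH 7.3 with 210 mM sucrose replacing KCl at every stage.

3. She needs control vesicles that start acidic and respond to 2 µM nigericin. Because the salt effect varies between laboratories, she should also compare pH and clumping across salt levels at equal osmolarity.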